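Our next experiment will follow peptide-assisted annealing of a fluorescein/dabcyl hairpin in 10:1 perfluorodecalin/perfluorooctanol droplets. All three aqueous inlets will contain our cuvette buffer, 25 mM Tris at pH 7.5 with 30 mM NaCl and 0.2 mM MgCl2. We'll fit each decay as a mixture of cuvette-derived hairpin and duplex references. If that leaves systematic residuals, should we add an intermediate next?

Before adding a species, ask whether the references still apply. Yours come from bulk liquid, while the reaction will run in packets enclosed by another phase. When a new boundary changes a reporter's signal, a model built from bulk signals misfits, and an extra term will readily soak up the error.

At 30 mM NaCl, expect that trouble. Low salt distorts this hairpin's decay in your carrier, probably by way of the interface, while having no such effect in a cuvette. The decay might be too fast or too slow, and you could end up reporting an intermediate that doesn't exist.

Change the buffer first, because higher salt eliminates the distortion. Put 150 mM NaCl in all three inlets and confirm that the peptide still binds. Compare droplet and cuvette decays for hairpin and duplex, each with and without peptide, increasing the salt further if they disagree. Check also that equilibrated samples stay constant along the channel. Then repeat the kinetics with those validated references, and fit an intermediate only if residuals still appear transiently.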